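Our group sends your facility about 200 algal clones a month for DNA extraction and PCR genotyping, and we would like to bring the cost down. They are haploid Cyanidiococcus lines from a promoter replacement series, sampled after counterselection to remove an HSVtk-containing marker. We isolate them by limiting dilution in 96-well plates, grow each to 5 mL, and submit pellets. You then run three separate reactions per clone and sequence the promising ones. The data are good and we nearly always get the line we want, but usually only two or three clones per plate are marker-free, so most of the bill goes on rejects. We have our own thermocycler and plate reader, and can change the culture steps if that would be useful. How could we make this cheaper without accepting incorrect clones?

So few marker-free clones suggests weak counterselection. If you use ganciclovir, switch to 5-fluoro-2′-deoxyuridine (5-FdU, floxuridine), because ganciclovir barely slows HSVtk-bearing Cyanidiococcus, letting marked cells swamp the recombinants. Allow several generations without positive selection, then use 10 µg/mL 5-FdU. The dose may vary by strain, so check that most marked cells are dead at day 7 while wild type survives. Keep the apparently dead culture, and clone when it regrows at about three weeks.

Then screen the clones yourselves at the 96-well stage and send us only the finalists. That should remove most of the bill and the 5 mL cultures.

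- Replicate each plate into medium with and without the drug used to select the transformants, including marked and marker-free controls. Read OD750 once the controls separate, and keep clones that grow only without the drug. Surviving counterselection is less informative because HSVtk mutants also survive.
- Run one PCR across the excision site on those candidates. Pellet a little culture, wash away the acidic medium, heat in TE at 95 °C for ten minutes, and use 1 µL. Look for the shorter excised product.
- Submit two or three positives per construct for all three reactions and sequencing of the promoter and junctions. Keep the internal marker PCR, since it catches mixed clones.

If your cassette has no drug resistance gene, go straight to PCR, pooling rows while hits are rare and then testing the wells from positive rows.

For the first batch, also send some rejects to check that the screen isn't discarding good clones.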